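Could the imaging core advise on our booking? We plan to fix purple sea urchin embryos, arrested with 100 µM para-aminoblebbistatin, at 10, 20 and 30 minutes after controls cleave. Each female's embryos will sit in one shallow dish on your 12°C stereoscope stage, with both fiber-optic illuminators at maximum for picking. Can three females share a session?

They can, once the dishes have somewhere else to wait. As planned, picking one sample exposes all the later ones. When a state is maintained chemically, accumulated light can undermine it, and a time course becomes an exposure series. Your later samples could contain contracting rings, which you would mistake for spontaneous escape. All three females might agree, having shared the lamps.

Although para-aminoblebbistatin is called photostable, 5–7 minutes of intense fiber-optic light can restart cleavage in these embryos with no washout, probably by inactivating the drug.

Please book our dark incubator, set to 12°C, for the treated cultures, and use the stereoscope to time cleavage in separate dishes of solvent-treated siblings. At each time point, pipette embryos from the unexposed culture into fixative under dim light. Stagger the fertilizations so that your nine fixations don't collide.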